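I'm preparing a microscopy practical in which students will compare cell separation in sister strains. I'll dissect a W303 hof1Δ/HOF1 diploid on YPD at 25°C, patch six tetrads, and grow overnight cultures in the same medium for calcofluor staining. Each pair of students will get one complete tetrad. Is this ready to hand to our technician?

Your schedule takes a frail strain through the everyday medium at each stage, with coolness as its only protection. Yet the same temperature can be safe or fatal for a mutant depending on what it is growing in.

For W303 hof1Δ spores, YPD at 25°C is fatal. Your students would receive two wild-type strains and nothing to compare them with. Established mutants also barely grow in it, so the overnight cultures would let you down as well.

Change the medium before handing this over. Most of the deletion spores grow on synthetic glucose plates at 25°C, though we don't know why. Ask for nonselective synthetic complete agar with all of W303's supplements, dissect spare tetrads onto it, and allow four to seven days. Have the technician make the patches and liquid cultures in synthetic complete too, still at 25°C.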